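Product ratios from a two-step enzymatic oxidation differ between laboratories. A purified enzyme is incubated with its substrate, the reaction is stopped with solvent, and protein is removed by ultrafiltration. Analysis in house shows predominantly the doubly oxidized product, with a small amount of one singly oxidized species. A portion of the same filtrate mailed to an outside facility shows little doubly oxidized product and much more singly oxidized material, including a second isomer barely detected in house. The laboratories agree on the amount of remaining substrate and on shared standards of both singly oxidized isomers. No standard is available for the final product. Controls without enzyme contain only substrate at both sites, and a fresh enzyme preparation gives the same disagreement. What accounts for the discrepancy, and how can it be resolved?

The likeliest explanation is that the doubly oxidized product is unstable and reverts to the two singly oxidized isomers in transit. Losing either of its two modifications would explain an isomer that the enzyme may never make. Agreement on substrate and standards argues against continued turnover or miscalibration of those compounds, but the controls never contain the final product, so none tests its stability. The prompt in-house result is therefore probably closer to the truth.

The quickest test is to split one fresh filtrate, with an internal standard added to correct for drift and evaporation. Analyze one portion immediately, keep one at −80 °C, and hold one at room temperature for the shipping time, sampling after a few hours and then daily to see which isomers rise as the final product falls. Also send portions by ordinary mail and overnight on dry ice. The results distinguish three possibilities:

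1. If the warm portion develops the outside laboratory's pattern, the product is breaking down in the filtrate. Any reductants present, such as NAD(P)H, ascorbate or thiols, pass through the ultrafilter. Remove them promptly by solid-phase extraction, then snap freeze, ship in the dark on dry ice, and inject immediately after thawing. If the cleaned product still decays, compare pH values and quench solvents.

2. If the warm portion is stable but even frozen shipments disagree, suspect the facility's handling or analysis. Omit drying, heating and acidification, and match methods. If detection is by mass spectrometry, singly oxidized ions at the final product's retention time indicate source fragmentation, which calls for gentler settings.

3. If neither applies, check for oxidation during in-house analysis by spiking each singly oxidized standard into the no-enzyme filtrate. Any doubly oxidized signal reveals a matrix-dependent artifact, which sample cleanup should reduce.

Without a final product standard, peak areas are not molar ratios. Estimate its amount as substrate consumed minus both singly oxidized products, assuming no other products form. If it cannot be stabilized, run the reaction at the facility and inject at a fixed, short interval after quenching.

Assign reaction order and regioselectivity only from fresh samples, because breakdown can make an ordered enzyme look unselective. An isomer that grows on standing could still be made by the enzyme too, so supply each as substrate and check early time points. A true intermediate should be converted onward, while an isomer formed only by breakdown should lag behind the final product.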